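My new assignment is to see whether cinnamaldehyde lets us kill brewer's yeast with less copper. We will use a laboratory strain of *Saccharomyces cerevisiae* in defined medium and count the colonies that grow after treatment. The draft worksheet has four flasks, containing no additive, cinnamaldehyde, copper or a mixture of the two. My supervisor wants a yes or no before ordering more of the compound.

A yes from those four flasks would be useful, but I couldn't defend a no. They test only simultaneous addition.

What gives me pause is *M. tuberculosis* H37Rv in Sauton medium. There, methylglyoxal increases copper killing when the two go in together, and para-hydroxybenzaldehyde increases it when given a day ahead. Those who work with them find that methylglyoxal protects if it comes first, and that para-hydroxybenzaldehyde looks protective if it comes with the metal. None of that tells me what yeast will do with cinnamaldehyde, so I should try both orders.

I'll begin with each agent separately, to find a cinnamaldehyde dose that leaves viability intact and a few copper concentrations that kill only part of the population. That pilot will also set an exposure time suitable for yeast.

Then I'll split a single culture into two arms. The early arm gets cinnamaldehyde immediately. Twenty-four hours later, the other arm gets the same dose, and both get copper at that moment. This keeps culture age and length of copper exposure equal.

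Each arm needs its own untreated, copper-only and cinnamaldehyde-only flasks, with matching solvent. I'll plate them all after the same interval, compare each combination with its copper-only flask, and repeat everything from a fresh culture.

If only one order leaves fewer survivors than copper alone, that becomes our protocol. If both do, I can take the more convenient. A gap between the arms would tell me that timing matters without telling me why, so I'll report both results and claim no mechanism.

If neither helps, I'll check that the copper-only plates had countable colonies, since I can't see extra killing when everything is already dead. Then I'll try other doses and lead times before saying no.

I'm rewriting the worksheet today with an early arm and a simultaneous arm.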